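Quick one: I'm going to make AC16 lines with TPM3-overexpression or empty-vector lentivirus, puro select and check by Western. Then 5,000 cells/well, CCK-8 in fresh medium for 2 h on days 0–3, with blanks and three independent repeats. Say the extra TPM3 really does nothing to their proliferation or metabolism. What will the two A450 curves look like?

CCK-8 reports dehydrogenase activity, so A450 reflects both cell number and metabolism per cell. You've stipulated that TPM3 changes neither, and both lines go through the same transduction and puromycin selection, so nothing should systematically separate them. The curves will overlap within the scatter of your three repeats. Both will start at a similar low, blank-corrected value and rise severalfold by day 3, perhaps flattening together if the wells approach confluence. A small seeding difference could offset them in one run, but normalising to day 0 will largely remove that. The Western will show more TPM3 in the overexpression line, while growth looks the same.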